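A brain anatomist who sees neurons stain brilliantly for the marker protein GFP would naturally assume that faint neighbouring cells make little of it. But support cells called astrocytes can contain the marker and hardly show it. Preservative probably blocks the antibody's footholds, and heating the tissue brings out the signal.

Biochemists have a counterpart in ApoE, a fat-carrying protein. Certain sugars on it weaken detection by one antibody, possibly by getting in the way, and trimming them off raises the reading. Each time, a target that may simply be covered passes for a scarce one.

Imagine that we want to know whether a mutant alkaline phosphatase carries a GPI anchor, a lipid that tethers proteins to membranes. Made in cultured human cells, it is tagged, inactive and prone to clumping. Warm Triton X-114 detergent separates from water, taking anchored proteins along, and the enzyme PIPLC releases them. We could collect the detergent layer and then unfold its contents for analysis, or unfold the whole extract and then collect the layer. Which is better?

Both routes select molecules by a single feature that their neighbours could cover, and whatever is covered at the moment of selection gets left behind. The detergent stands in for the antibody, and clumping for the preservative or sugars. The first route risks throwing away anchored protein and understating the anchoring.

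Choose the second. A sizeable minority of an aggregated, anchored protein can stay in the water, probably with its lipid hidden. Unfold the extract in 3 M guanidine hydrochloride for 45 minutes, keeping an untreated portion to see whether this mutant is affected.

There is a catch that neither comparison predicts: PIPLC does not work when the guanidine is merely diluted to about 0.5 M. Let the layers form at that point, remove the watery one, and dilute the detergent layer twelvefold. At roughly 0.04 M, add the enzyme and ask whether the protein leaves the detergent.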